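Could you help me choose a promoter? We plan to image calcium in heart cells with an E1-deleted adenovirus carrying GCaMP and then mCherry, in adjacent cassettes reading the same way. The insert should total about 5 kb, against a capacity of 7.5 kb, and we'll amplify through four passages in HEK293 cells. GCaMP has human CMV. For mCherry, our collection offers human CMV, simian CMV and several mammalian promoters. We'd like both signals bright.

With two cassettes people usually ask about packaging, but you have room to spare. I'd look instead at what will lie on either side of your first gene, since two of your options put it between related sequences facing the same way.

When such a genome is copied repeatedly, the related sequences can recombine and drop everything between them. Short matching stretches are probably enough, and if the shortened genome grows any faster, each round enriches it.

Here the piece at risk is GCaMP. A deleted virus would keep one hybrid promoter driving mCherry and would still give a titre. You would see red cells with little calcium signal, and might blame the sensor or the cells.

Simian CMV looks like a way out, being only about 61% identical to human CMV, but this pair can recombine too, nearly eliminating the intervening gene within three passages. The evidence is too narrow to give a rate for your construct, but I wouldn't build on that pair.

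Give mCherry an unrelated promoter such as human EF1α, even if it is dimmer, and use different polyadenylation signals. Then extract DNA from purified passage-four virus and digest it beside the parental plasmid, with enzymes that release GCaMP as its own fragment. Before you image, that band should be as strong, relative to the backbone bands, as it is in the plasmid.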